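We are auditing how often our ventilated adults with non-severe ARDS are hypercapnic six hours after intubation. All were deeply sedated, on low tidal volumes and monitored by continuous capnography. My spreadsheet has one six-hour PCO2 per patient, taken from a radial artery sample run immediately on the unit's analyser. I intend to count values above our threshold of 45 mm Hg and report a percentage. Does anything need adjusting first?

Your values can be counted as they stand. An audit like this undercounts hypercapnia when its numbers come from ordinary end-tidal readings, which in ARDS fall roughly 10 mm Hg below arterial PCO2, and further at high values. When the estimate has to come from exhaled gas in a stable, passive patient, pausing for 10 seconds at full inspiration and reading the end of a 4-second exhalation removes that average shortfall.

Although your patients had capnography, the spreadsheet contains measurements of radial artery blood. These are already PaCO2, so there is no gap between breath and blood to close.

Start with the usual checks that every entry is in mm Hg, falls within your time window and belongs to a different patient. Count the results above 45 and divide by the number of patients with a valid sample. Report that percentage with a 95% binomial confidence interval, such as the Wilson interval, and say how many eligible patients lacked a result. Adding the median and interquartile range will show readers how close patients lay to your threshold.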